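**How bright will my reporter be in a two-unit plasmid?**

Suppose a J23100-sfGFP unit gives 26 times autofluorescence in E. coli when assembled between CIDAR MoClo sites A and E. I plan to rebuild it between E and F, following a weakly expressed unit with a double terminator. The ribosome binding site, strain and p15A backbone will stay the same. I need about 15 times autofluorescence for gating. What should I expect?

**Best answer**

Most people would ask about plasmid copy number, but you are keeping the backbone.

Look instead at the edge of the promoter. You are moving a part trimmed so closely that the assembly joint sits beside its working sequence. Joints in that position can affect output even though the parts list is unchanged, probably because the transcribing enzyme also contacts DNA ahead of the recognised promoter.

Your joint changes from A to E. The size of that effect can't be deduced from the four bases, but for J23100 it is known to be a drop of about 12.5-fold. Autofluorescence doesn't fall with it, so expect 1 + (26 − 1)/12.5, or roughly three times background. You would lose your gate, and might well blame the neighbouring gene.

A four-base scar alone can shift expression more than tenfold, so the easiest solution is to leave this unit behind A. If it must go second, don't rely on a spacer designed to be neutral, as these give unpredictable levels. Insert 36 random bases between E and the promoter by inverse PCR, using two phosphorylated primers with 18 degenerate bases each, then digest with DpnI and blunt-ligate. Measure about two 96-well plates of clones by flow cytometry against the original A construct. Retest and sequence those that match, and confirm your choice in the finished plasmid.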